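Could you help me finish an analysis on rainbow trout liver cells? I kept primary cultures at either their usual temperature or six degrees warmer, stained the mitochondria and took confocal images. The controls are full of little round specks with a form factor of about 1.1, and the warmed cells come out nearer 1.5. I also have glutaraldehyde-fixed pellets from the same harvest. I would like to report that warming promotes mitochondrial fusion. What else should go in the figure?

The natural next move is to add aspect ratio and show that it rises too. That would settle nothing, because a dividing mitochondrion can raise both indices. Form factor, perimeter²/(4π × area), has a minimum of 1, and your specks are almost there. A short rod scores about 1.5, but so does a circle carrying a small bud.

Let size decide the direction. Send your pellets for transmission electron microscopy and measure the greatest edge-to-edge distance of about 100–150 mitochondrial profiles per temperature, drawn from several fish. Compare the full distributions as well as each fish's mean, since sections cut mitochondria at arbitrary angles. Meanwhile, look through your highest-scoring confocal objects for tubules, buds and clumps.

If warming gives longer profiles and continuous tubules, report elongation. If it gives smaller profiles, write "consistent with fragmentation," despite the higher score. Geometry allows either outcome, so your own sections must supply the answer. Until then, say only that the mitochondria became less circular. A claim that they fuse more often would need live imaging.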